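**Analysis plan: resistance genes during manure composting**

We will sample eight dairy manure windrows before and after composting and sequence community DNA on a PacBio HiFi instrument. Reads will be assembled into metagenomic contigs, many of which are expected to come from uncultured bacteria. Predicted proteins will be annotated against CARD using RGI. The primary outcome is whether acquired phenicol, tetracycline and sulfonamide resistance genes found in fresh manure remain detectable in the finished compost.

**Gene calling**

RGI will be run with `--include_loose`, because its bitscore cutoffs can exclude complete, nearly identical variants from default output, making a persisting gene seem to have been eliminated. Regardless of category, protein homolog hits will be retained at 80% identity or higher and 80–120% of reference length, provided the alignment covers most of the reference. We will check these unvalidated thresholds by looking for a gap in the identity distribution. All assemblies will also be searched with ResFinder, allowing imperfect matches, and conflicts will be resolved by direct alignment before any gene is recorded as "not detected".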